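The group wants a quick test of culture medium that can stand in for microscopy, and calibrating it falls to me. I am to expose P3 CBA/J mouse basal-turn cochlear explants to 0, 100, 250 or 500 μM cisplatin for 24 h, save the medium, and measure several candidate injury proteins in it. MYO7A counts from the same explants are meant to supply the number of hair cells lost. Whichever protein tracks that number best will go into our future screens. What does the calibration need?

Above all it needs a correct count of lost cells, because I will be choosing a protein for its agreement with that count. MYO7A will not supply one. In these explants, a day at 500 μM leaves the stain barely detectable even though nearly every hair cell remains. Real loss climbs with dose up to 250 μM and then almost disappears at 500 μM. With MYO7A as my reference, I would enter the top dose as massive death and favour any protein that simply rises with drug exposure.

Dropping that dose would not fix things, since lower doses also fade the stain before the cells die. I need phalloidin and intact nuclei as the reference throughout.

I will use at least four organs at each concentration, including zero, in separate wells. After saving the medium, I will fix for 25 min in 3% formaldehyde and block for 1 h in PBS with 1% BSA, 3% donkey serum and 0.2% saponin. Next come anti-MYO7A (1:100) and anti-cleaved caspase-3 (1:200) overnight, secondaries (1:100) with 0.25 μM phalloidin for 1–3 h, and Hoechst.

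From confocal stacks, which will include high-gain MYO7A, I will count hair cells with a phalloidin outline and an intact nucleus along 100 μm of basal turn. Fractional loss for each explant is one minus its count divided by the untreated mean. Parallel explants will get 24 h without drug so that I can see whether cells persist and staining returns.

I also need side views of caspase-3. Supporting cells are strongly positive at 500 μM while hair cells are negative, so an injury protein in those wells need not have come from hair cells. That makes the top dose a useful test of specificity.

I will rank the candidates against structural loss, and advance only one that rises with it up to 250 μM and falls back at 500 μM.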